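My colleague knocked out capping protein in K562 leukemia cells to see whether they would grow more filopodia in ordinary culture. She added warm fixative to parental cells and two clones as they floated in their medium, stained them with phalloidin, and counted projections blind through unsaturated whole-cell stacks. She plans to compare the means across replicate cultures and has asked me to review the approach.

A hasty count can wrongly dismiss an effect on filopodia when it comes from fibroblasts on fibronectin alone, because strong adhesion can hide the knockout's protrusions. That situation calls for less adhesive surfaces. These cells, however, were grown and fixed in suspension, so there was no attachment or spreading to suppress anything. A coating series is unnecessary, and her planned comparison is appropriate. She should subtract the parental mean from each clone's mean, estimate uncertainty across independent cultures, and report the result for suspended K562 cells.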